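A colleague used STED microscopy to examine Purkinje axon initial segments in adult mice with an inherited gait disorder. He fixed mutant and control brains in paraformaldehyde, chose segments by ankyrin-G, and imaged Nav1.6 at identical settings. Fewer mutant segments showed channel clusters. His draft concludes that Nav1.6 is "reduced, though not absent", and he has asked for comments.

A channel that no antibody has bound is invisible at any resolution. Paraformaldehyde or a poor antibody can leave more channels unlabelled in one genotype, so even "reduced" is unconfirmed. He should repeat with glyoxal fixation and an antibody that labels nearly every control segment, since the mutants may then match. He should choose segments by the encircling Kv1.2-positive pinceau, checking that mutants retain it, because ankyrin-G clutters the granule layer. Glyoxal's separate benefit remains unproven, and he can test it by swapping only the fixative.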